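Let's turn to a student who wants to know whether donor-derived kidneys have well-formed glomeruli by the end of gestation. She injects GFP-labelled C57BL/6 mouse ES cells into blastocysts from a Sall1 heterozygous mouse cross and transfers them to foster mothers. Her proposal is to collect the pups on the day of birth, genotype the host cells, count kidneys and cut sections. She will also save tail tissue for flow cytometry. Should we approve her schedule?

Ask first whether the embryos she needs will still be alive on collection day. That becomes a real worry when rat cells go into a mouse. There, making a kidney takes roughly 30–40% donor cells in the tail, and embryos with that much rat tissue seem unable to get past E14.5. You would collect at E13.5 and finish differentiation in a dish.

But her donor cells are mouse, and so are her hosts. There is no species mismatch, and strong mouse chimeras routinely reach term. So yes, she should collect at birth, when the glomeruli she wants to examine have formed. An early harvest would only give her less mature tissue.

She should check the cages promptly, since pups without kidneys die soon after delivery. Then she genotypes sorted GFP-negative cells, counts kidneys, and reports the proportion of null chimeras that have them. In sections, she compares glomeruli with those of non-null littermates. Expect green nephrons alongside collecting ducts and stroma of mixed origin, because Sall1 loss vacates the nephron progenitor niche.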